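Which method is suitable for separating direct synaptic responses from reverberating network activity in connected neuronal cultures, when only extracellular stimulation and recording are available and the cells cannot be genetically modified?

Use a high-divalent recording solution, then identify direct responses by their timing. Raising calcium and magnesium increases spike threshold, suppressing polysynaptic recruitment while largely preserving monosynaptic transmission.

1. Record a baseline with 30 to 50 biphasic pulses at 0.1 Hz, about 200 µs per phase, just above response threshold.
2. Repeat after ten minutes in about 4 mM calcium and 4 mM magnesium, using HEPES-buffered saline to avoid precipitation. Add 50 µM D-AP5 if bursts persist.
3. Look for an early peak, typically 3 to 15 ms after stimulation depending on distance, with little jitter. Reverberation comes later and varies much more between trials.
4. Finish with 10 µM NBQX plus AP5. Glutamatergic responses disappear, whereas directly stimulated and antidromic spikes remain, usually with jitter of only a few tenths of a millisecond.

Because you are recording spikes, weak connections may drop below threshold. If the early response vanishes, return to normal divalents and use AP5 alone.

If the cultures occupy fluidically separate compartments, a cleaner option is to put NBQX and AP5 on the source side only and stimulate the connecting axons. This stops antidromic spikes from starting source bursts and keeps the axons excitable, whereas source-side TTX may seep into the channels and block them. Keep the target's fluid level higher so its synapses stay unblocked. The target can still reverberate, so keep the timing criteria.

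Describe the surviving responses as putatively monosynaptic, since extracellular timing cannot prove it.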